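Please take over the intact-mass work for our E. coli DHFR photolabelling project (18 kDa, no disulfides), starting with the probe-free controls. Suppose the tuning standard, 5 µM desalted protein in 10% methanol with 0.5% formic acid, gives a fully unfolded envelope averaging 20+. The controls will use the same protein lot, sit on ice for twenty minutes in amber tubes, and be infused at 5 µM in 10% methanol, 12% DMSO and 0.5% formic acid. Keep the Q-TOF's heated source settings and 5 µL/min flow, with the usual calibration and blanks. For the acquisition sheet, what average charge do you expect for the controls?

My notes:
I need a number for the sheet, and the only meaningful difference from the standard is the 12% DMSO. Protein lot, concentration, acid, flow and source settings all carry over. Twenty minutes on ice in the dark shouldn't change the chemistry, and even a little methionine oxidation would shift the mass without appreciably moving the envelope.

Could the protein refold? At 0.5% formic acid, with no ligand and no disulfides, I doubt it. Could DMSO supercharge it? That is tempting at this percentage, but the effect largely comes from unfolding a compact protein in the droplet. Mine is already fully unfolded, and 20+ is close to its count of basic sites, roughly twenty-one. There is little left to gain that way.

What matters more is the solvent the protein last sees. Methanol leaves first, then water, while DMSO, boiling at 189 °C, stays behind. The late droplets will be far richer in it than the tube was. In the standard, those droplets are mostly water, whose high surface tension lets them hold plenty of charge. DMSO has only about sixty percent of that surface tension, and since the charge limit follows the square root, complete replacement would take 20+ to around 15.5+. That is only a rough guide for an extended chain, which may leave the droplet earlier. However, DMSO is also a much stronger gas-phase base than water or methanol, so it can carry protons away from highly charged ions during desolvation. The heated source should remove most adducts, but it won't return those protons.

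Both effects point downwards, though results differ between labs on whether DMSO lowers the charge of an already unfolded protein. I'll enter an expected average of about 17+, with 15+ to 19+ plausible. That moves the centre from roughly m/z 900 to 1060, with the deconvoluted mass unchanged. I'm moderately confident of the direction and less so of the size. I'll use these DMSO-matched controls as the charge reference for the labelled samples.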